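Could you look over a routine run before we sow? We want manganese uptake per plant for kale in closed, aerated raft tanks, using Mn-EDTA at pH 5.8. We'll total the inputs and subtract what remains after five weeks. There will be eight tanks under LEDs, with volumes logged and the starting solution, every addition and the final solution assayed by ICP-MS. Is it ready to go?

The usual objection is that solutions seldom match their recipes, but you are assaying everything that goes in.

I would pause over the subtraction. It gathers every kind of loss into one number, and naming that number after one contributor gives it credit for the others. The same mistake arises in water testing, where colonies that survive a disinfectant are reported as mycobacteria. In microbe-rich samples most can be something else, and only identifying them shows it.

Your missing milligrams are those unidentified colonies. If some never enter the kale, you will overstate its uptake, and eight tanks could all agree on the wrong value.

I can't say that kale will behave like lettuce, but there the depleted manganese absent from the plants varies from none to over half. Large gaps occur even with EDTA, pH 5.8 and good balances for other nutrients. Nobody has confirmed why, and you shouldn't count on finding it in the roots.

Add a tissue harvest before you go ahead. Dry, weigh and analyse young leaves, mature leaves, stems and roots, and take uptake as the sum of mass times concentration. Add what remains dissolved and divide by total input. If other elements recover 90 to 110% and manganese falls short, report the gap as unaccounted for. Without tissues, call your result an upper bound and leave it undiscounted.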